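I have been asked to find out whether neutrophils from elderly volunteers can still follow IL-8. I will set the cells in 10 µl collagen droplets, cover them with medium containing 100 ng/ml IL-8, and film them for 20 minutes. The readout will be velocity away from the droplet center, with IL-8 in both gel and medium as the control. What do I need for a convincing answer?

I shouldn't simply subtract that control. Human neutrophils drift slightly outward even with equal attractant in gel and medium, so subtraction could hide weak chemotaxis. Whether the drift is real chemotaxis from IL-8 adsorbing to collagen, or a bias deserving subtraction, is unsettled. My alternative is workable, though not proven more accurate. I'll use uniform droplets for speed, report their drift separately, and judge direction against attractant-free droplets and reversed ones, with IL-8 only in the gel. If the verdict depends on the control, I'll claim chemotaxis only with consistent inward movement in reversed droplets.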